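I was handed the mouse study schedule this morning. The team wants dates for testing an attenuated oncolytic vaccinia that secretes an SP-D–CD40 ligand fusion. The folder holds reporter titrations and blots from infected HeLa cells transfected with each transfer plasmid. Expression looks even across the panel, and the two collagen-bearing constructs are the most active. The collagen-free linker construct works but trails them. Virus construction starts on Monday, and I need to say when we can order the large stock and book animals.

Ordinarily I would schedule one virus from the top plasmid, but that assumes its yield survives insertion into the genome. Collagen-bearing SP-D fusions can lose so much expression at that point that the collagen-free linker construct wins clearly, despite unchanged cassettes and cells. Those even bands describe only plasmid expression.

So I will request two builds for Monday, the leader and the collagen-free one. The second collagen construct could share the leader's failure.

Once the stocks are sequenced and titred, I need repeated parallel HeLa infections at one multiplicity and harvest time. I will titrate their medium beside the saved screen samples, recording the dilution factor that reaches a set, unsaturated signal. A reducing blot for a shared epitope will show whether any weakness comes from yield. Whichever virus reliably gives more activity per volume goes forward, provided it grows like empty vector.

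This reversal rests on thin evidence, so I cannot simply declare the collagen-free construct the winner. The stock order and animal booking will follow that comparison.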